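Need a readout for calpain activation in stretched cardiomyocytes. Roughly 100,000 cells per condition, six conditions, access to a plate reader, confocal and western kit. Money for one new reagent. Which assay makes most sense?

Buy an αII-spectrin antibody that recognises both the intact protein and its breakdown products, and run a western. Calpain cuts the roughly 250 kDa protein into 150 and 145 kDa fragments, while caspase-3 produces 150 and 120 kDa fragments, so the 145 kDa band is your best indicator. It records cleavage that happened inside the stretched cells, and 100,000 cells should give enough for at least one good lane. Clone AA6 is widely used, but confirm reactivity with your species.

1. Pilot the timing on spare cells, for example 1, 4 and 24 hours of stretch, with unstretched cells on the same membranes as the baseline.
2. Make a positive control by incubating spare lysate, prepared without chelators or inhibitors, with 2 to 5 mM calcium for 30 minutes at 37 °C. Keep a matching aliquot in EGTA.
3. Rinse the experimental cells in cold calcium-free PBS and scrape into the smallest workable volume, around 50 µL, of RIPA with protease inhibitors and 5 mM EGTA. The chelator matters because calpain activated during lysis can mimic your result.
4. Load 10 to 20 µg on a 6% or 3 to 8% gel, running it far enough to separate the doublet. Wet transfer overnight at about 30 V in the cold, with no more than 10% methanol.
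5. Quantify the 145 kDa band, or the doublet if unresolved, relative to total spectrin signal, using unsaturated exposures and at least three independent cell preparations.

If you can borrow MDL-28170 or calpeptin, pretreat one stretched sample with 10 to 20 µM for 30 to 60 minutes. Losing the fragment strengthens the case, although neither inhibitor is entirely specific.

I would choose the cell-permeable substrate CMAC, t-BOC-Leu-Met on the confocal instead only if you need rapid kinetics or differences between cells, as it is less specific and needs UV or violet excitation. Plate reader lysate kits are weaker here, because lysis loses the calcium conditions that stretch created.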